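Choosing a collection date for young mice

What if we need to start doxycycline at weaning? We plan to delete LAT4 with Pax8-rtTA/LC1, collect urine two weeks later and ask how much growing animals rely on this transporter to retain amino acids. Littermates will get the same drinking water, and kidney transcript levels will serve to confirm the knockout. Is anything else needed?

A kidney can have very little LAT4 mRNA and still contain much of the protein. This holds after induction at weaning as well as in adulthood, and the gap is greatest in cortex. Urine collected on the strength of qPCR alone may therefore show only part of the defect.

On the proposed date, take cortex without medulla from a few knockouts and controls. Measure the transcript and immunoblot membrane fractions from those same samples. Correct the bands for β-actin and subtract the knockout-to-control ratio from one to obtain the fraction lost.

- When both measurements have fallen by about 90%, collect the urine.
- When the transcript has fallen that far but protein has not, allow two to three more weeks and repeat the assays.
- When both are still high, test for recombination and induce again.

If you cannot spare animals for this, borrow the schedule worked out for adults. Give 2 mg/mL doxycycline in 2% sucrose for ten days, add a booster on days 28–30, and collect five weeks after dosing began.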